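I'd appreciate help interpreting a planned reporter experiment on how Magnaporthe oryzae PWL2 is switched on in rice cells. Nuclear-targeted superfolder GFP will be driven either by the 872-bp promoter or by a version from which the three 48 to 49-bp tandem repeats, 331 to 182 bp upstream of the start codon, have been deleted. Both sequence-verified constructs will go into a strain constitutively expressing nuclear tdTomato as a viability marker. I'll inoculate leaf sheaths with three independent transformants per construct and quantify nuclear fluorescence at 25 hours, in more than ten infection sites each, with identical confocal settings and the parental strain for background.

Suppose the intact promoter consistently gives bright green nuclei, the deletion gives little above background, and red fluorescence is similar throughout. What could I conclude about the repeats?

I first ask what differs between the two sets of strains besides the repeats. Unless the constructs are targeted to one locus, insertion site and copy number will vary, and tdTomato won't cancel that variation because it is a separate insertion. It does tell me that the fungi are alive and their nuclei comparably visible. For integration effects to explain the green signal, though, all three deletion transformants would have to be nearly silent by chance while all three intact ones were bright. I'd expect scatter in brightness, but such a clean split is unlikely.

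The deletion also brings upstream sequences about 150 bp closer to the gene. Could that alone switch it off? It would take an essential upstream activator with a strict distance requirement, or a repressor newly brought into range. Fungal upstream activating elements generally tolerate moderate changes in distance, so I could readily believe a modest shift in expression, but a fall almost to background is much better explained by losing activator binding sites. A neutral replacement of equal length would test spacing directly, though the basic conclusion needn't wait for it.

I also wonder whether the deletion could simply remove the core promoter. It leaves roughly 180 bp immediately before the start codon, which plausibly retains the initiation region and leader. A longer leader is possible, but that would change why the segment is needed without changing the finding that it is.

I would conclude that the repeat-containing segment is required for strong activity of this 872-bp promoter in the fungus during rice sheath infection at 25 hours, most likely because it contains positive cis-regulatory elements. The result wouldn't yet show that the repeats are sufficient, that all three are needed, or that they themselves confer infection-specific timing.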